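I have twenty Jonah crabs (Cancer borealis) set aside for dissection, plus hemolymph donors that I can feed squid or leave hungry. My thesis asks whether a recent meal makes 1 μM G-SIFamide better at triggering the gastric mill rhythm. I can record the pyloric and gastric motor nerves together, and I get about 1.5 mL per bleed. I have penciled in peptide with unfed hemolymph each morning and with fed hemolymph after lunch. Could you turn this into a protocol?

A quick result from that schedule could tell you that feeding inhibits the rhythm even if it actually helps. The morning dose in hemolymph desensitizes the circuit, so expect almost no gastric mill response that afternoon. Even six hours of washing is unlikely to help. Pyloric acceleration and dorsal gastric (DG) bursting can persist and hide the loss, while swapping the order merely dilutes the feeding effect.

**Give each ganglion peptide in hemolymph only once.** Randomize ten to donors fed an hour earlier and ten to donors unfed for at least 24 hours.

1. Desheathe the ganglion and surround it with a 300–500 μL petroleum jelly well, since your bleeds are too small for superfusion. Cut descending inputs and wait 30 minutes.
2. Incubate for 15 minutes in saline and 15 in saline with 1 μM peptide. This dose seldom starts the rhythm and does not detectably desensitize. Use three exchanges for every solution and identical handling, as wells warm by up to 3°C.
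3. Superfuse with saline for 60–90 minutes.
4. Apply the assigned hemolymph, fresh and chilled, for 15 minutes. Expect only a slower pyloric rhythm.
5. Go straight to that hemolymph with freshly added 1 μM peptide for 15 minutes.
6. Drop the first minute and label four 200-second segments rhythmic, irregular, or nonrhythmic. Look for inferior cardiac (IC) bursts of at least one second, with pyloric interruptions and coordinated lateral gastric, anterior median, and DG firing. Strict alternation is unnecessary.
7. Compare rhythmic fractions and long IC burst counts between groups, with one value of each per ganglion.

Keep later applications out of that comparison, and use other ganglia for any 10 μM benchmark, which also desensitizes. You can check carryover by washing and repeating step 5. Feeding may enhance the response, but that is less certain than the desensitization, so report confidence intervals.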